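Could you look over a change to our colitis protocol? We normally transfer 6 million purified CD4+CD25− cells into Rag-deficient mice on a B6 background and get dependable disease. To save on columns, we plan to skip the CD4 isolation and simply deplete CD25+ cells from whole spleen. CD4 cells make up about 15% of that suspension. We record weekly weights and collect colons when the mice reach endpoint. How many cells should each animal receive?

Most people would match the old CD4 dose, which means 40 million splenocytes. That may prevent disease. Whole spleen adds B cells, and these, together with residual CD25−Foxp3+ cells and around 6 million conventional CD4 cells, let a protective Treg population build up after transfer. Your purified preparation lacks the B cells, so its dose does not carry over.

1. Stain the depleted suspension for CD4, CD25, Foxp3 and a B cell marker. Each subset's dose is its fraction times the viable total.
2. Aim for 3 million CD4+CD25− cells, which for you is about 20 million splenocytes. If you need 6 million, keep purifying or deplete B cells too.
3. Pilot this beside your current protocol, because the threshold has little evidence behind it and may move with microbiota or depletion efficiency.
4. Follow Foxp3+ frequency among blood CD4 cells on days 14 and 28. A higher frequency warns of protection without proving it.
5. Score colons around day 28, even if the mice look well, and keep your humane endpoints in force.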